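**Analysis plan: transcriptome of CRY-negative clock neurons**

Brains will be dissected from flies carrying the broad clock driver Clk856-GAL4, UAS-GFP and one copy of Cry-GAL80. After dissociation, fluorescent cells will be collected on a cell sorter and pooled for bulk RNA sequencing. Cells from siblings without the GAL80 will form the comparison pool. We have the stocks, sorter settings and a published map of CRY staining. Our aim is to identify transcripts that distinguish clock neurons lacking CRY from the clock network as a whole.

The identity of the sorted cells will be established before any libraries are made. The sorter collects whatever remains fluorescent, and that can include CRY-positive neurons. GAL80 must bind GAL4 to inhibit it, so strongly driven cells may escape. With DvPdf-GAL4, for instance, one Cry-GAL80 copy shuts off the fifth s-LNv and the CRY-positive LNd, yet leaves the CRY-containing, PDF-positive s-LNvs labelled. Similar escape here would put their abundant transcripts into our supposedly CRY-negative pool.

1. We will tabulate driver strength and detectable CRY protein for each clock group. Cry-GAL4 labelling will not count as evidence of repression, because amplification can reveal promoter activity too weak to supply enough GAL80.
2. Moderately driven groups with CRY will be provisionally marked as lost, and groups without detectable CRY as retained. The most strongly driven groups will be flagged as possible escapers.
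3. Intact brains of the exact sorting genotype and copy number will be imaged beside siblings lacking GAL80, with matched settings. PDF, PER and CRY staining will identify cells independently of GFP.
4. Both cell bodies and projections will be scored, since a one-cell difference can be hidden by counting variation. GFP in the PDF-positive dorsal tract will be taken as evidence of s-LNv escape.
5. If unwanted cells remain, we will try a second Cry-GAL80 copy or a GAL80 specific to them, such as Pdf-GAL80, and image again before sorting.
6. Each pool will be named and interpreted according to its observed membership. If escapers cannot be removed, we will report a mixed population and will not assign its enriched transcripts specifically to CRY-negative neurons.

The DvPdf pattern comes from qualitative imaging, and too little GAL80 relative to GAL4 is its likely but unmeasured explanation. Our driver may be repressed more broadly, so its cell list will come from our own images.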